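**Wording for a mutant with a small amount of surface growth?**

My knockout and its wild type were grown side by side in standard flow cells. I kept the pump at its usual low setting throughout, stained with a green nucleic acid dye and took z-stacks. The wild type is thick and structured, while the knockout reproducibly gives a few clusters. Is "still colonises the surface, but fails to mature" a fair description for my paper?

**Best answer:** Not yet, because you have not shown that the clusters are stuck down or living. A low pump setting lets planktonic cells and aggregates rest on the coverslip. They can supply much of a weak strain's signal, making a near-total failure resemble a maturation problem. The evidence for this is qualitative, so test it in your own system.

Repeat the run with extra wild-type channels. Turn up their flow in increments to find a rate and duration that clear floaters and give stable biomass without damaging the architecture. Give every experimental channel exactly that flush, in complete medium at growth temperature, watching the same positions before and after. Slow the pump again and use SYTO 9 together with propidium iodide.

If viable clusters hold on, write "reduced biofilm formation", backed by normal planktonic growth and a complemented strain that survives the flush. If they disappear, write "loosely associated cells", remembering that delicate biofilm can also be lost. Without the repeat, you can claim only "residual aggregates of untested attachment".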